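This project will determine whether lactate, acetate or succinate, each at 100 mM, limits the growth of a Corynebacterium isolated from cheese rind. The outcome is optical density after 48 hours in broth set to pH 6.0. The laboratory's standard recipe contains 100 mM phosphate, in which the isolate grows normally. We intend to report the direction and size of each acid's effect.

Design. Normal growth in phosphate does not exclude phosphate amplifying or reversing an acid's effect. Each acid and an acid-free control will therefore be run at 0, 10, 50 and 100 mM phosphate, with three independent cultures and uninoculated blanks. We will record pH at inoculation and harvest.

Primary analysis. Blank-corrected density will be expressed relative to the acid-free control at the same phosphate level. We will test for dependence on buffer by fitting density ~ acid + phosphate + acid × phosphate.

Secondary analysis. Ionic strength, a possible cause, will be calculated as I = ½Σcz² from every ion's molarity c and charge z. It will be modeled separately because the treatments largely determine it. Separate sodium chloride controls will match each acid's ionic strength, which matching sodium would not achieve.

Reporting. Headline estimates will come from the weakest buffer holding pH within 0.3 units, provided neighboring levels agree. Otherwise, we will present every level with its final pH. Support for this interaction is limited to another organism, so we assume neither its presence nor a safe phosphate concentration.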